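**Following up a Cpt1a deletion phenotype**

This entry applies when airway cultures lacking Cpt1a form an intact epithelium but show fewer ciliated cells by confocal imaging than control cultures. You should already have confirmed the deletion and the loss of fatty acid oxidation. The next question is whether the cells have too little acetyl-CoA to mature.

The usual first move, adding acetate or citrate, can fail despite delivering acetyl-CoA.

1. Image supplemented control cultures before assaying metabolites. Limited evidence suggests that either compound alone (5 mM, pH adjusted) can prevent differentiation, possibly by feeding back on fat oxidation.
2. Reduce any suppressive dose, because it could mask rescue.
3. Separately inhibit SLC25A1 or ATP citrate lyase in Cpt1a-intact cells, because a cytosolic shortage predicts fewer ciliated cells.
4. Before recording a null, verify that histone acetylation fell and try knockdown or BMS-303141, because blockade reduces ciliation in only some labs.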